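Detergents can ride through the C18 cleanup used to prepare immune peptides for mass spectrometry. Together with stray polymers, they probably dampen peptide ionisation. This, along with losses on the resin, can leave fewer peptides identified after cleaning than before.

Likewise, enzymes that detect mannan, a diatom sugar polymer, can give no response in concentrated, desalted culture medium that contains it. Other retained polymers are possibly responsible. Both preparations may keep something that spoils the next step.

Now try a prediction.

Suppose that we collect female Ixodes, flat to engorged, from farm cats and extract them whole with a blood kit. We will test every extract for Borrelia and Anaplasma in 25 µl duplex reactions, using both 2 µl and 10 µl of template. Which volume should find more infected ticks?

Match the parts:

| Case | Preparation | Vulnerable step |
|---|---|---|
| Peptides | C18 | Ionisation |
| Mannan | Concentration | Digestion |
| Ticks | Blood kit | Amplification |

Five times the template brings five times the carry-over, so 10 µl may find fewer and understate prevalence.

What the analogy cannot supply is the pattern. Inhibited extracts of host-collected ticks, including flat ones, tend to lose a target completely instead of amplifying late, and the two targets differ in susceptibility. Results across laboratories are mixed, so check yours.

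Use duplicate 2 µl wells as the default. Spike both targets into 40–50 negative extracts covering all feeding stages, and run 2, 5 and 10 µl against a spike-only control. Require zero failures for each target at your chosen volume.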